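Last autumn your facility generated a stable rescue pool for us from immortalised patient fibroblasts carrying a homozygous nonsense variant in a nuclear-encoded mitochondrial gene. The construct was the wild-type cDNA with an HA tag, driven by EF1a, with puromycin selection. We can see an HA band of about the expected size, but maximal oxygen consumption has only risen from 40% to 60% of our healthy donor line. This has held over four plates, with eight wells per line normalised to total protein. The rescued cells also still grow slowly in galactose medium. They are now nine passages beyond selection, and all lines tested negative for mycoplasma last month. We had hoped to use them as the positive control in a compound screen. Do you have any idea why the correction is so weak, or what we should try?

Most likely only some cells in the pool still express enough protein, which a blot cannot reveal. Stain for HA with a mitochondrial marker. If many cells are negative, thaw an early vial and reselect, or transduce afresh.

If most are positive, suspect the tag. An N-terminal HA can block mitochondrial import, and a C-terminal one can hinder function despite correct localisation. Compare untagged cDNA, checking the isoform and trying a weaker promoter, since excess protein can disrupt assembly.

Your donor may also simply respire faster, although poor galactose growth suggests a remaining defect. Correcting the patient variant gives the fairest benchmark and the best fallback.

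Hold off screening with this pool. Confirm respiration and galactose growth in its replacement, bank it early, and withdraw puromycin several days before assays.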